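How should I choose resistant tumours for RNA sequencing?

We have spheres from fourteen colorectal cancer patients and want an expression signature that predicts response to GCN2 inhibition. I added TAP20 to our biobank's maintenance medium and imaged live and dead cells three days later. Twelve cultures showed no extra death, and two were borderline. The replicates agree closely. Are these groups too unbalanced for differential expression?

Best answer: Check your labels before paying for sequencing. Maintenance media often contain the survival supplement Y-27632, which can erase the core death caused by GCN2 inhibition. If yours does, your "resistant" group may include sensitive tumours, and every replicate would share the error.

Grow compact spheres for about three days, wash, and give each culture vehicle or TAP20, both with and without Y-27632. Make sure withdrawal leaves health, size and compaction comparable. At 72 hours, score dead-cell fluorescence in core and rim as integrated density − (area × mean background), comparing each drug arm with its own vehicle. Killing seen only after withdrawal means the original label was wrong. Evidence for masking is limited and labs' results are mixed, so let this comparison decide.

Record TP53 status and include a responsive wild-type control. Killing appears to need functional TP53, so your signature might simply rediscover that genotype.

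Keep the medium rich, since compact cores run short of nutrients unaided. For remaining negatives, verify that TAP20 blocks starvation-induced ATF4. Don't assign labels using glutamine restriction, which remains exploratory because inhibition may either kill or protect.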